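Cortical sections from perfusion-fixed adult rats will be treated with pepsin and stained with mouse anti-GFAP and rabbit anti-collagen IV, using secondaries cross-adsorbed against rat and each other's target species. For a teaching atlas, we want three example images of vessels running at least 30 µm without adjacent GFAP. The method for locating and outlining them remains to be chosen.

Binding of the anti-mouse secondary to rat immunoglobulin is the familiar objection, but cross-adsorption addresses it. More interesting is that the available vessel marker is partly buried, and buried targets can escape an applied reagent. Hormone sprayed on sterile plants can fail to restore fertility, possibly because closed buds keep it from the anthers. Perhaps similarly, heavily GFAP-wrapped rat vessels often stain poorly for collagen IV despite pepsin, which lowers coverage estimates.

That may well occur in these sections. However, you are calculating no proportion, and the segments at risk are ones you would reject anyway. Collagen IV will serve.

1. Locate and outline vessels in the collagen IV channel.
2. Take stacks through the full thickness of each candidate.
3. Select three with at least 30 µm free of adjacent GFAP.
4. Caption them as selected examples of vessels without GFAP-positive contacts.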